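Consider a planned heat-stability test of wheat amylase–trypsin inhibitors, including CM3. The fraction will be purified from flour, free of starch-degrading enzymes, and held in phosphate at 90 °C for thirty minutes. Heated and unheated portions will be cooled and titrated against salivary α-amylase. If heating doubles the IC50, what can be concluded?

Flour's own amylases could confuse the rates, but this fraction contains none.

An assay chosen from a protein's name can mislead when the protein is a lone subunit from a foreign host, possibly because partners are missing or its structure differs. Human-cell CM3, like 0.19, CM1 and CM3 from Pichia, reportedly inhibits neither α-amylase nor trypsin. It thus offers no baseline, and its best-supported, if tentative, target is α-glucosidase.

Here the inhibitors come from the grain itself. Amylase inhibition is an established property of native wheat preparations, and an IC50 for the unheated portion supplies the baseline.

The usual reading therefore holds. Compare linear rates with matched buffer, fit both curves, and calculate 100 × IC50(unheated) / IC50(heated). A doubled IC50 means that the fraction retains 50% of its amylase-inhibiting activity.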